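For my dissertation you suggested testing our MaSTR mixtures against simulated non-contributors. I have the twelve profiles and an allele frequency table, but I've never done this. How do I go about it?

Generate random profiles from your frequency table, then calculate an LR for each as the person of interest in every mixture. I'd use 1,000 profiles, or 10,000 if run time allows.

- In R, draw two alleles per locus using sample(alleles, 2, replace = TRUE, prob = freqs). Set a seed and save the profiles for use with all twelve mixtures.
- Copy the layout of a reference file that MaSTR already accepts, matching locus names exactly. Try ten profiles plus a true donor first to catch import problems.
- Keep your original settings, comparing the candidate plus N minus one unknowns against N unknowns. Ask SoftGenetics whether your version can batch comparisons against an existing deconvolution or generate the profiles itself, which would save considerable time.
- Use the Overall LR throughout, confirming its definition in your version. The Simple LR, sometimes labelled "sub-source", doesn't hold a person to one contributor position across loci and can put non-contributors well above 1 if you overcount contributors.
- Plot log10 LRs by mixture with true donors overlaid, putting zeros at a labelled floor. Report the maximum, 99th percentile and proportions above 1, 10 and 100.

Most LRs should be far below 1, moving closer to it for weak, complex mixtures. A few above 1 are expected, but the fraction reaching x should be no more than about 1/x. A clear excess calls for checking which LR you exported, frequencies, contributor number and model fit.

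If batching proves impractical, 100 per mixture will reveal gross problems, though it says little about rare false inclusions.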